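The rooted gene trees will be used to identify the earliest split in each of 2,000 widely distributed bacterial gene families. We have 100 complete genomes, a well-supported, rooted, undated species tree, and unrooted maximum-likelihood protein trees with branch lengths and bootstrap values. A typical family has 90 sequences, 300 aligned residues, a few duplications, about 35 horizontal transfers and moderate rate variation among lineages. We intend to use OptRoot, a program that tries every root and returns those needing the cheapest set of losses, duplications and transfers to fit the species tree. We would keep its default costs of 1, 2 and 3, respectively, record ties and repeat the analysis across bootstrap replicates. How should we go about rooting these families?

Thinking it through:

Thirty-five transfers in a tree of 90 sequences is a lot. Such a tree has 177 branches, so roughly one in five carries a transfer, and we need to ask how much rooting information survives. Moving the root changes the reconciliation mainly along the path between the old and new positions. Where inheritance is mostly vertical, a wrong root forces extra duplications and losses. Where that path already contains transfers, the program can often swap donor and recipient at little cost, especially as an undated species tree puts few limits on timing. Wrong roots may then tie with or beat the true one.

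Tree error adds to this. With 300 residues for 90 sequences, some short, deep branches will probably be wrong, and each can be explained as another transfer costing three units. That is comparable to the margin we might expect between competing roots. Bootstrapping will expose unstable branches, but every replicate shares the same transfer history, so a wrong root could recur with reassuring support. Changing the costs is unlikely to rescue us either, since reversing a transfer costs the same whatever price we assign it.

We also have branch lengths, which OptRoot ignores. A transfer changes which genome a gene occupies, but the sampled sequences all remain equally distant in time from their common ancestor. Minimal ancestor deviation rooting uses this by choosing the position that departs least from a clock across all pairs of tips. Its weakness is unequal rates, which could pull the root toward a fast lineage. Our rate variation is moderate, though, and averaging over about 4,000 pairs softens the influence of individual tips, so this looks like the smaller risk.

I would therefore root these families by minimal ancestor deviation, and I am fairly confident it will be more accurate here, though not for every family. We should repeat it across bootstrap trees with branch lengths, and report the earliest split as unresolved wherever competing roots score almost equally.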